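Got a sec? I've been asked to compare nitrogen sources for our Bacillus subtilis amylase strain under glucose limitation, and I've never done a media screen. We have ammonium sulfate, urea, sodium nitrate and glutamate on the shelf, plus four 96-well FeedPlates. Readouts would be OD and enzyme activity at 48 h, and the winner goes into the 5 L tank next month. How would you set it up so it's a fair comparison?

Compare them at equal nitrogen in well-buffered medium, and measure glucose release in each recipe, because pH, osmolality and ammonium can change what a FeedPlate delivers. In standard plates, ammonium above about 20 mM roughly halves the measurable feed while urea and nitrate don't, so they could win simply by getting more sugar.

Start at 60 mM nitrogen, meaning 30 mM ammonium sulfate or urea, or 60 mM nitrate or glutamate. Use one base with 200 mM MOPS at about pH 7.2, sulfate, trace metals and 1 mM calcium for amylase stability. Filter-sterilise the urea fresh.

Use the first plate as a pilot, with six randomised wells per source, nitrogen-free controls and cell-free triplicates of each medium for glucose at 6, 24 and 48 h. Inoculate washed cells from one preculture to OD 0.1 in about 0.8 mL, and shake fast at 37 °C with humidity and a breathable seal. Spend the second plate on half and double nitrogen, the third on an independent repeat, and keep one spare.

At harvest, check pH and residual glucose too, plus ammonium, since cells can shift the feed by consuming it or liberating it from urea. Leftover glucose means that condition wasn't glucose-limited, which is most likely with nitrate. Rank on activity per glucose supplied, using each recipe's own calibration, as well as per mL and per OD, and look for spores if activity disappoints.

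Glutamate also brings carbon equivalent to 9 g/L glucose, so if it wins, compare it with ammonium plus a small glutamate supplement. Take the best two forward if possible, since pH control and equal feeding in the tank may rescue ammonium sulfate.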